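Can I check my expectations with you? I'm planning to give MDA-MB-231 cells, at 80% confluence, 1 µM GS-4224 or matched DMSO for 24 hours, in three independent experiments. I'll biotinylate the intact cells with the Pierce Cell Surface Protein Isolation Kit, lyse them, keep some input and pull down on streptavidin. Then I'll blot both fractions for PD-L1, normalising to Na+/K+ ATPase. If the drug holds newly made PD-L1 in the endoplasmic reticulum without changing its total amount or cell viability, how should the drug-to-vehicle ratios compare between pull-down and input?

Your pull-down reports PD-L1 whose amines were accessible to the biotin reagent, so the first question is whether ER protein could get into that fraction. Sulfo-NHS-SS-biotin is charged, is largely excluded by intact membranes, and is quenched before lysis. A few leaky cells or some nonspecific bead binding will add background, but hiding a substantial surface loss would require retained PD-L1 to be recovered nearly as efficiently as surface protein. That is unlikely in a washed, viable monolayer, and probing for calnexin would reveal it.

GS-4224 also dimerises PD-L1, which could shield some lysines and reduce labelling without moving the protein. However, the ectodomain has lysines outside that interface, and one biotin is enough for capture, so I would expect little effect. Denaturing the samples also removes any concern about the drug masking your antibody's epitope.

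The remaining issue is that PD-L1 already at the surface has to turn over before blocked delivery becomes visible. Its half-life would need to be several days to conceal the effect. With turnover on the rough scale of hours to a day, 24 hours should give a clear, though possibly incomplete, decline. If the drug left trafficking untouched, both ratios would stay near one.

Under your hypothesis, expect a normalised drug-to-vehicle ratio near one in the input and clearly below one in the pull-down. As a rough illustration, a complete export block with a surface half-life of 12 to 24 hours would give 0.25 to 0.5. Quantify all the PD-L1 glycoforms in the input, because signal should shift from the mature smear towards a faster-running immature band. That band should be Endo H sensitive and largely absent from the pull-down, which would tie the surface loss specifically to ER retention.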